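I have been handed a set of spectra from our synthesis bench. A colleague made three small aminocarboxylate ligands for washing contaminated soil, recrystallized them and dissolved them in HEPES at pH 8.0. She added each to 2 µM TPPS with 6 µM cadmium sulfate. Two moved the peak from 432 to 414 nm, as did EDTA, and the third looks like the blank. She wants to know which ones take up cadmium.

My first question is whether the third ligand could have released dye without my seeing it. That happens with protein samples, because proteins can hold metal-free TPPS and shift its band toward that of the cadmium complex. If these were enzymes or tissue extracts, I would ask for a repeat in 0.1% SDS before believing a negative.

But these are recrystallized small molecules in buffer. There is no protein in any cuvette to hold the dye, so I have no reason to add detergent, and I can read the scans as they stand.

I will subtract the blank and look for a positive difference at 414 nm paired with a negative one at 432 nm. EDTA already shows that this batch of reagent can give up its metal. The two ligands that behave like it go down as cadmium binders.

For the third, I will write that it removed no detectable cadmium under these conditions. It could bind weakly or slowly, or merely soak up surplus cadmium if she used very little. I won't quote affinities from a qualitative test.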